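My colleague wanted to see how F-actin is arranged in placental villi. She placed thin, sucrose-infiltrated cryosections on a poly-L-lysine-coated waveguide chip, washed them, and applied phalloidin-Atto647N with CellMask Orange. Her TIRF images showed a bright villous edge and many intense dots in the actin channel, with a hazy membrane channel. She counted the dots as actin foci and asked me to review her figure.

Phalloidin and CellMask shared one chip. That pairing leaves dense spots on waveguides, so her scattered dots are probable artifacts and should be excluded. Atto565 phalloidin would suffer equally. She should stain adjacent sections on separate chips, one with each dye, and count on the phalloidin section. Since the evidence is only qualitative, she should compare it with a co-stained section at identical settings to confirm that the dots disappear. The haze is probably chip-bound CellMask, which she can bleach through the waveguide until it stops fading, before recording.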